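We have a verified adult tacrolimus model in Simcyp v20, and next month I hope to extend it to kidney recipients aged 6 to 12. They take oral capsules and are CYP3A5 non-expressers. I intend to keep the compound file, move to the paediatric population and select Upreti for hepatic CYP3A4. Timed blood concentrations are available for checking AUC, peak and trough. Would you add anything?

I would add one step, which is to specify how CYP3A4 matures in the intestine. Your adult verification could not test this. With Upreti selected for the liver, v20 assigns the adult gut level to all ages, and the resulting oral tacrolimus AUCs are about double those seen in children with kidney transplants.

Keep your compound file, and duplicate the hepatic Upreti parameters in the gut ontogeny fields. Because the gut wall removes so much of each dose, this has a large effect and eliminates most of the AUC overprediction. It will still leave average peaks some 40% high and troughs roughly 20% low, so take care if the clinic doses by trough.

The outcome is not the same in every lab. Save a flat-gut version too, with an identical liver curve, and plot both versions' AUCs, peaks and troughs against your observations from age 6 to 12. Pay particular attention to the youngest children, where the default errs most. Start the extension with Upreti in liver and gut alike.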